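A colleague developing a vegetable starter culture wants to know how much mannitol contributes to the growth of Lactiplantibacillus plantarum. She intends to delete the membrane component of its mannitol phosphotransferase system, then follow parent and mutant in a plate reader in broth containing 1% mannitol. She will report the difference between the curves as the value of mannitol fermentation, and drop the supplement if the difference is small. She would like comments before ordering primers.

The subtraction works only if the mutant gets nothing from mannitol and is unharmed by it. Removing a transporter does not establish that. E. coli PBIO729 grows on 1% L-sorbose even without its transporter genes sorAM, probably by importing the sugar through other phosphotransferase systems. It stops when the reductase gene sorE is deleted. If her mutant similarly keeps feeding, the curves could nearly coincide and she would discard a useful supplement.

Whether that happens with mannitol in her strain is something a few days of culture can settle. I would add these steps.

1. Wash parent and mutant cells and inoculate a defined medium that supplies their required amino acids and vitamins. Provide 1% mannitol, glucose or no carbohydrate, and follow growth for about 72 hours so that slow use is not missed.
2. Grow each strain in her broth with and without mannitol. Divide the area under the supplemented curve by the area under the unsupplemented one, over the same interval. A ratio well above one indicates use, and a ratio well below one shows inhibition.
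3. Keep the transporter mutant if it grows normally on glucose and shows no mannitol use in either medium.
4. Otherwise, try an in-frame deletion of the earliest enzyme specific to the pathway that has no apparent substitute. Mannitol-1-phosphate dehydrogenase, encoded by mtlD, is the natural candidate. Repeat both tests and confirm that restoring the gene restores use.
5. Look closely at that mutant's broth ratio. The sorE mutant grows worse with 1% sorbose than without it, and a comparable effect here would exaggerate mannitol's value. Normal growth in mannitol-free broth would not exclude it.
6. If there is inhibition, test lower concentrations in case one helps the parent without hurting the mutant. Failing that, describe the difference as the combined effect of lost nutrition and sensitivity.

She should order the primers, and decide about the supplement only after the mutant has been through these tests.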